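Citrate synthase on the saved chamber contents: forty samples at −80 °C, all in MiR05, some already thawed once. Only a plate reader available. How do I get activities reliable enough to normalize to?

A plate reader works well with the standard DTNB assay, and citrate synthase generally tolerates an extra thaw. Uneven sampling is the bigger risk, so thaw on ice, homogenize or briefly sonicate, and mix before pipetting without spinning anything out.

For each 200 µL well, start with 20 µL sample and final concentrations of 100 mM Tris at pH 8.0, 0.1 to 0.25% Triton X-100, 0.1 mM fresh DTNB and 0.3 mM acetyl-CoA. Read at 412 nm and 30 °C until the baseline settles, since the BSA in MiR05 reacts with DTNB. Start with fresh oxaloacetate to 0.5 mM, then read every 15 to 20 seconds for five to ten minutes.

Run triplicates, with MiR05 blanks and a pooled sample on every plate, and repeat any with a CV above 10%. Check first that doubling the sample doubles the rate. If the signal is weak, use 40 to 50 µL.

Subtract the baseline slope, then divide absorbance change per minute by 13.6 and the path length in centimetres (about 0.55, but measure yours). Multiply by the dilution in the well to get U/mL of chamber contents.

To check the thaw effect, refreeze portions of three previously unthawed samples and compare. If activity drops consistently by over 10%, give the rest the same number of thaws before assaying.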